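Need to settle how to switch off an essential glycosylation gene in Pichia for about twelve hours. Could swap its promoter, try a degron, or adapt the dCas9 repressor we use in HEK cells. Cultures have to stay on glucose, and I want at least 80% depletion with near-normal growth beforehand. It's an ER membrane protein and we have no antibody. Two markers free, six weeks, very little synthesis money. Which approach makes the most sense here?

I'd swap the native promoter for the thiamine-repressible Pichia THI11 promoter. It works on glucose, takes one marker and can be amplified from genomic DNA. A degron needs a cytosol-facing terminus, while dCas9 needs rebuilding for yeast and may miss 80%.

Use roughly 1 kb arms, select and grow on thiamine-free defined medium (YPD and standard YNB contain thiamine), and confirm that no native promoter copy still drives the gene. Use the second marker to add an epitope tag, avoiding ER retention signals.

Compare growth with the parent, then add thiamine and blot over twelve hours. A stable protein needs at least 2.3 doublings to fall by 80%, so start repression early. If that's too slow and a terminus is cytosolic, add an auxin-inducible degron, with TIR1 on the tagging cassette.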